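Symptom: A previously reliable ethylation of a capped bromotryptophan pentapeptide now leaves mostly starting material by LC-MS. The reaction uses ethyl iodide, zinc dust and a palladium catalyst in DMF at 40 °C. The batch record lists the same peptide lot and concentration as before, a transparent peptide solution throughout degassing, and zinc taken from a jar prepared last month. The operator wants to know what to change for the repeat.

Action: Renew the zinc and check dryness. Stalled Negishi couplings call for DMF-rich DMF/DMSO when a hydrophobic peptide dissolves poorly in DMF. This peptide's solution was transparent, so keep neat DMF and examine the usual suspects, oxidised zinc and moisture. Stir fresh dust in 2% aqueous HCl for about four minutes and wash quickly with water, ethanol, acetone and dry ether. Dry it under vacuum at 100 °C for one hour, store it under argon and redry it for 30 minutes before use. Repeat with anhydrous, degassed DMF.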